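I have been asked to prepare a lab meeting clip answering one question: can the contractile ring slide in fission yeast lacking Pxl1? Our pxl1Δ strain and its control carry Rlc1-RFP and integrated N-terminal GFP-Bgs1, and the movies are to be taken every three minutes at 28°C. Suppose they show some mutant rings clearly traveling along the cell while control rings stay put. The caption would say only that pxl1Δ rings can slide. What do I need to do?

Movies like these arise because a ring without Pxl1 can move along the cell between its assembly and the appearance of the septum. Once the septum is visible, sliding stops. A stained snapshot would give me only the final position, whereas successive frames show the movement itself.

The genotype makes me pause briefly. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ, although some rings still slide. If I were reporting how often or how far they move, I would need strains with untagged Bgs1. Having the fusion in the control would not get me out of that. I would also be wary of concluding anything from a tagged mutant whose rings stayed still.

But my caption claims only that sliding can occur, and in the case I am supposing, it is there on the screen. The fusion makes this defect milder, so movement that survives it still answers my question. That holds however the suppression comes about.

My steps are the ordinary ones:

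1. I will align the frames on the cell outline, so that stage drift cannot pass for ring movement.
2. I will choose cells with both tips in view and a fully assembled Rlc1-RFP ring.
3. In each frame, I will measure the distance from the ring to the cell midpoint, following it until septation begins.
4. I will treat control cells identically and show them alongside at the same scale.
5. I will add time stamps, a scale bar and the full genotypes, including GFP-Bgs1.

I do not need a new cross for this job. I will make the clip from the strains we have and state that pxl1Δ rings can slide.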